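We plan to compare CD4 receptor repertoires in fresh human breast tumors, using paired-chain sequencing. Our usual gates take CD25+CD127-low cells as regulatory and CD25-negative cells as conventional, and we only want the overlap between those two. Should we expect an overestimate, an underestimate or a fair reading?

You're taking marker definitions into new tissue, where they can admit unintended populations. An RNA dye that is selective in human cells, for example, also lights up DNA in malaria parasites. For such an error to arise, though, the extra population must pass the selection.

In breast tumors, the troublemakers are CD25+CD127+ cells, which can resemble activated regulatory cells and share many of their clones. Counted as conventional, they can inflate overlap. Your conventional gate requires CD25 negativity, so it excludes them.

Expect a fair reading for those two populations as gated, within ordinary sampling and sorting error, though the tumor CD25+CD127-low gate can include some cells with little FOXP3 whose regulatory identity is uncertain. It may be small or even zero. Sort as planned, sequence both fractions, and report their similarity for each patient.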